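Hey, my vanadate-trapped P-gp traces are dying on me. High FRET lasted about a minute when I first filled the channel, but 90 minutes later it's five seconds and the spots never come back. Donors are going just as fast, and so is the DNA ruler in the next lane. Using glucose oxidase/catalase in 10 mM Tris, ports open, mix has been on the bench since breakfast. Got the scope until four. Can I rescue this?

Yes, very likely. Glucose oxidase makes gluconic acid, and with open ports it has probably overwhelmed your 10 mM Tris. The dying DNA ruler points to the buffer too.

1. Spot the old mix on pH paper to confirm.
2. Make fresh buffer with 50 to 100 mM Tris at pH 8, 0.8% glucose and 2 mM Trolox, keeping your usual salt, detergent, MgATP and vanadate. Add enzymes from cold stocks just before use.
3. Flush five to ten channel volumes, seal the ports with tape and check a fresh field of the ruler.
4. If it recovers, load freshly trapped P-gp in a new lane, since acid may have damaged the old protein. Replace the mix hourly.

If it doesn't, check the laser power and borrow fresh enzymes or PCA/PCD.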